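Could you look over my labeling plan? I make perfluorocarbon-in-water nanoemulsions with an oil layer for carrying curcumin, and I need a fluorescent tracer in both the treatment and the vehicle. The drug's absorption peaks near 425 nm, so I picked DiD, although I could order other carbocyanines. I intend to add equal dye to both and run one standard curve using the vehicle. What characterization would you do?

Try DiR first, and hold off on sharing a standard curve. Expect curcumin to make the DiD emulsion dimmer, so a vehicle curve would underestimate your treatment droplets. Well-separated spectra do not prevent interference between compounds confined in one oil layer. DiR is only two carbons longer, yet appears essentially unaffected. This is thinly documented and may vary with carrier, so verify it as follows.

1. Prepare treatment and vehicle with each dye, matching cosolvent, processing and especially oil content, which itself affects DiD brightness.
2. Resuspend, then measure triplicates undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Keep gain constant, with DiD at 644/665 nm and DiR at 750/780 nm.
3. Compute (treatment − blank)/(vehicle − blank) throughout. Share a calibration only if this equals 1 within batch-to-batch variation. Good linearity is insufficient.
4. Compare aliquots kept for 72 hours at 37 °C with refrigerated ones on the same day, since DiR can also fade.

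Redo the pairing whenever you alter the recipe.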